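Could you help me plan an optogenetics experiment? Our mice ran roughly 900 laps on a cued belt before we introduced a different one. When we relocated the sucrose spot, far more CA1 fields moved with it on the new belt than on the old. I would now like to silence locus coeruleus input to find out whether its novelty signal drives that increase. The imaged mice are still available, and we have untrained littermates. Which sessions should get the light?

First bring your existing mice to 900 laps on the second belt, keeping the sucrose fixed, and repeat the relocation without light. Your silencing plan assumes that novelty caused the increase, but your comparison also changed environment order. CA1 can become mainly goal-referenced in its second setting for a task and stay that way once the setting is familiar.

For the retest, collect about 100 laps, shift the sucrose half a belt, and collect another 100. Compare each mouse's stationary, reward-following and intermediate fractions with its original values. Give littermates the same test schedule entirely on one belt, since repeated relocations could themselves encourage reward following.

A return toward baseline would justify illuminating the first exposure in a fresh cohort, with opsin-free controls. If the increase remains and the single-belt mice stay steady, history is the better explanation. Silencing might still alter it, but that alone would not identify a novelty signal.

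Let this pilot decide. Support for a lasting bias is slim, and some setups show only a small increase, for reasons nobody has established.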